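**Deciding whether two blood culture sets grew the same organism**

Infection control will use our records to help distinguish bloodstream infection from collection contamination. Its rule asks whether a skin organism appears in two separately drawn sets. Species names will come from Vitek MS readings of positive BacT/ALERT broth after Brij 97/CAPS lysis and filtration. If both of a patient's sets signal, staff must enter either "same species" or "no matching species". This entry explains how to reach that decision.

Missing identifications from this preparation cluster in particular species. Most organisms identify well, but *Cutibacterium acnes* is missed even with formic acid, as *Neisseria meningitidis* often is in seeded bottles. Two sets growing *C. acnes* would therefore appear to have no species in common.

1. Subculture untreated broth from each positive bottle at the start of processing, because both species identify from colonies. Include anaerobic plates for *C. acnes*, and use a biosafety cabinet for suspected meningococci to prevent exposure.
2. Leave the pair pending if either direct reading gives no name, because a blank shows neither agreement nor disagreement.
3. Identify the colonies with the same instrument and database, which resolves most blanks. Allow 18–48 hours, or more for slow-growing *C. acnes*.
4. Compare direct and colony results once for both species in a few seeded bottles containing blood, because findings differ among laboratories. Expect colonies to do better, and rely on them wherever they alone are correct.
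5. Enter "same species" or "no matching species" only when both sets have names, so that preparation failures are not counted as contamination.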